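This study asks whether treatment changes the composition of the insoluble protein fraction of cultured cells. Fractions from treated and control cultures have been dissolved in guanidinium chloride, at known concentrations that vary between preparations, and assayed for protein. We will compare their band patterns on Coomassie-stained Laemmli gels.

Guanidinium precipitates SDS and disrupts an uninterrupted run, but cleanup should be unnecessary. We will adjust every fraction to about 3 M guanidinium, boil it 4:1 with 5× Laemmli buffer, and load promptly. We will apply 80 V until precipitate is visible in the wells and the dye has entered the stacking gel, giving protein time to enter. With power off, we will flush the wells and replace the running buffer, removing deposit and excess salt, then resume. Because validation is sparse, known proteins with and without guanidinium will run in widely spaced control lanes.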